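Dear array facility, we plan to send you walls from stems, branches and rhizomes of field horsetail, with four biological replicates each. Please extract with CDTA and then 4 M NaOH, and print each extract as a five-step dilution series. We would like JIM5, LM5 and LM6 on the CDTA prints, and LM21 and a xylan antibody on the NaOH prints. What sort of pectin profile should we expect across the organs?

Thank you for the details. Saturated spots are what people most often fear in an organ comparison, but your dilution series lets us choose readings within range. Our concern is that the order sorts antibodies by the polymer each solvent is supposed to remove. Those conventions come from familiar plants, and extractability varies among lineages. Anything that emerges at an unexpected step simply drops out of the profile.

In horsetail, the evidence is tentative, but galactan (LM5) and arabinan (LM6) signals appear to peak in NaOH. JIM5 is stronger in CDTA, though in some tissues NaOH gives about a fifth of the CDTA signal. As ordered, your profile would probably show homogalacturonan with misleadingly little galactan or arabinan, and it might rank the organs wrongly.

We recommend keeping all three pectin antibodies on the alkali prints. In spikemosses, even homogalacturonan is released mainly by NaOH, and JIM5 still detects it after 4 M alkali, so the expected loss of methyl esters is no reason to exclude it. We would add LM19 to catch unesterified homogalacturonan that JIM5 might miss.

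With your agreement, we will first run the full panel on both extracts of each organ. For each antibody, we will divide the NaOH signal by the sum of both signals, at equal starting wall mass, and omit an extract only where its contribution is consistently negligible.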